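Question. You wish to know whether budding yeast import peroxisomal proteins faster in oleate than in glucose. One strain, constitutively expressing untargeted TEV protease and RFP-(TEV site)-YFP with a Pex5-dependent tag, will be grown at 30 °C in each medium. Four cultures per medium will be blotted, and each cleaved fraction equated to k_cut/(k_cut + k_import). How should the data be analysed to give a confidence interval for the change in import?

Model answer. The equation treats two fates as mutually exclusive: a molecule is either modified or carried to safety. Whenever the carrier can also deliver the modifying enzyme, one molecule can meet both fates, and successful transport gets scored as failure.

Peroxisomes take up folded proteins together with their partners, so some TEV protease probably arrives on the reporter and cleaves it within the organelle. The calculated import rates would then be too low and too similar. Among targeting tags, equal cleavage can conceal a roughly tenfold difference in import before cleavage. An effect of medium might be concealed as well, leaving a narrow interval around a false answer of no change.

The analysis should instead rest on the position of RFP, which stays in the cytosol only if it loses its tag before import. Titrate protease over about a hundredfold range, including none, and choose a level giving measurable cytosolic and punctate RFP in both media. Check that reporter and protease abundance match between them. In confocal images, outline peroxisomes by YFP and measure B, the background-corrected ratio of peroxisomal to cytosolic mean RFP brightness. The fraction imported before cleavage is approximately f = Bv/(Bv + 1 − v), where v is the peroxisomal share of cell volume. Oleate makes peroxisomes proliferate, so estimate v separately for each medium. Calculate one f per culture, and build the interval from those values, including the uncertainty in v.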